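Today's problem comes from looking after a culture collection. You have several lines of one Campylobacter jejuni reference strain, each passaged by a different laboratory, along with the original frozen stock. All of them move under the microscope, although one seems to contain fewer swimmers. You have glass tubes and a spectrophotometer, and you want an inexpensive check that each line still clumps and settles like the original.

Most of you would suspend the cells in phosphate-buffered saline and see whether they sink. That generally catches a line that has lost its flagella altogether. But a partly flagellated line could pass, and it could pass in plain Mueller-Hinton broth too. Your choice of liquid can determine what you see.

So run both beside Mueller-Hinton broth with 0.002% Tween-20, which can uncover partial defects. Make triplicate 5 mL suspensions at an OD600 of 1.0, including the original stock and an aflagellate control. Read the top milliliter now, leave the rack alone at room temperature, and sample again at 24 and 48 hours. Divide the drop in OD by the starting OD and multiply by 100. Base your comparison on 24 hours, because slow lines may catch up by the second day.

I should warn you that this recipe has slim support and is unvalidated for checking stocks. Repeat with fresh cultures, record every medium, and check swimming and flagellar numbers before you approve a line.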